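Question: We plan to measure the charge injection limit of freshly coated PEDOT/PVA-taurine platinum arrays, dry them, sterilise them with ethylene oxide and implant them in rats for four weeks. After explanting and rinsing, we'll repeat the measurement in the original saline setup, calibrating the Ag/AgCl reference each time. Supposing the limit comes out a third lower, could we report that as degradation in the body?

Best answer: Reference drift is the first thing most people would query over a month, but your calibrations take care of it.

Look instead at everything your two measurements enclose. A difference belongs to the whole history between readings, including routine preparation, and can't be assigned to the one exposure that interests you.

Your interval contains drying and sterilisation as well as the rat. That processing is itself expected to lower this coating's limit, although the evidence is modest and doesn't separate drying from the gas. You would probably overstate the damage done in the body. Some or all of your missing third could have gone before surgery, and normal charge storage capacity at implantation wouldn't rule that out.

Use a directly measured, post-sterilisation limit as your baseline. Soak companion arrays from the same batch in buffered saline for 24 hours and pulse-test them. Send them through drying, sterilisation and aeration with the implants, then rehydrate them fully and retest with the same phase width and −0.6 V polarisation endpoint. Average the sites within each array and calculate its after-to-before ratio. Compare the explants' ratios with those, and attribute only the additional loss to implantation and retrieval.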